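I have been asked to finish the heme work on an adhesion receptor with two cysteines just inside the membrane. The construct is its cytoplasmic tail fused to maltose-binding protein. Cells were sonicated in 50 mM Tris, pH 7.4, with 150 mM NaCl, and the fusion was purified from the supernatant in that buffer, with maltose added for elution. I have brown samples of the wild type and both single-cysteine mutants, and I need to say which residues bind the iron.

Cysteines beside a membrane make me ask whether purification could have changed the coordination. That can happen when a membrane-spanning fragment is extracted with detergent. A ligand may come off while the heme stays, leaving a wild type that looks like a cysteine mutant. The evidence for this is limited, but with such a fragment I would begin in Triton X-100 and check another detergent before counting ligands.

This construct, though, is only the tail. It came from the soluble fraction and has never been in detergent. There is no detergent choice to test, and adding Triton would only introduce a variable and obscure my 280 nm reading. I will use the samples as they are.

1. I will blank against elution buffer and scan all three proteins from 250 to 700 nm at similar concentrations.
2. I will read the wild type first. A split Soret band near 370 and 450 nm would point to two thiolates. A single peak at 370–385 nm would point to one, although free hemin looks much the same. A pair near 360 and 421 nm would suggest a thiolate opposite a nitrogen donor.
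3. I will overlay the mutants and compare shapes, since a protein can lose a ligand and stay brown. If each mutation collapses a split band into one, both cysteines are implicated.
4. I will run gel filtration in the same Tris and salt to see whether heme travels with protein.
5. I will add imidazole to spare aliquots and look for bands near 360 and 421 nm as evidence that a cysteine remains attached.
6. I will confirm thiolate ligation by electron paramagnetic resonance.

My report will assign ligands for the soluble tail. It will leave open whether they come from one chain or two, and what the intact receptor does in a membrane.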